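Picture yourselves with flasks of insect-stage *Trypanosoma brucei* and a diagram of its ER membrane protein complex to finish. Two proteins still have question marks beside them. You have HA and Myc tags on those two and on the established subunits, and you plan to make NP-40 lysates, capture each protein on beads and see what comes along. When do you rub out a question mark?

In this complex, one true subunit often brings down another while the reverse fails. Demand both, and you throw members away. Experience varies between labs, so try your established subunits first.

Lead with a native gel, where the complex travels whole, and ignore any band that untagged cells also give. If your candidate's band is missing, step the detergent down before you retag it or give up. When it repeatedly travels with the complex and specifically co-precipitates in either direction, rub out the question mark.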